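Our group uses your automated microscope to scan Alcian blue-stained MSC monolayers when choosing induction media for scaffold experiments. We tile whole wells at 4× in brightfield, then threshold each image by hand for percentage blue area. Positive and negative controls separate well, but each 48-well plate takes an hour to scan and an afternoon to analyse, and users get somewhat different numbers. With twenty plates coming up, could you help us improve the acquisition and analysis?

The biggest time saving will come from replacing hand thresholding with one fixed batch analysis. I'd trial this on an existing plate:

1. Check each condition at 20× with brightfield and phase contrast. MSCs that make little cartilage in scaffolds can stain strongly inside the cells, inflating blue area even when controls separate well.
2. Fix the illumination, exposure and white balance, and apply flat-field correction from a blank well.
3. If the blue is overwhelmingly extracellular throughout, use a 2× objective, 2×2 binning and one autofocus per well, where available. Otherwise, sample at 10× or 20× and count only blue outside cell outlines. Equal, generous PBS volumes reduce meniscus shadows.
4. In Fiji or CellProfiler, mask the rim, isolate blue by colour deconvolution and lock a threshold chosen from several plates' controls.
5. Export percentage area and integrated optical density, which also captures staining depth.
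6. Check overlays for peeling or precipitate, and compare rankings with your manual results.

Keep controls on every plate to catch staining drift. If scanning remains slow, sample fixed, evenly spread fields, validated against your whole-well scans. Extracellular scoring is unproven for ranking media, so confirm your shortlist in scaffolds.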